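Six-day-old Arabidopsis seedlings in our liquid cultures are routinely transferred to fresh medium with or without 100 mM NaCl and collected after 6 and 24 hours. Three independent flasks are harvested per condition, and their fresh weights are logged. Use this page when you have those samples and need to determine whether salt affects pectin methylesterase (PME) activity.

1. Prepare protein using 500 mM KCl. An NaCl buffer would expose controls to the salt under test.
2. Pour 0.1% highly esterified pectin and 1% agarose in 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0. **Include 100 mM NaCl in half the plates.** Salt apparently activates existing PME, and extraction leaves the seedling's ionic conditions behind.
3. Put every extract on both plate types at 5 µg protein per well, alongside boiled blanks. Match buffer volumes, because potassium also affects PME.
4. Hold overnight at 37°C and stain with ruthenium red. Compare each extract with itself across plates to isolate direct activation. Try several NaCl doses too, since the base gel already holds about 100 mM sodium.
5. Compare treated and control samples on plain plates. Expect similar halos, because this measures only extractable activity.
6. Spot hot-water extracts of alcohol-insoluble wall residue on nitrocellulose, at 5 µg sugar each, and probe with 2F4. A stronger signal after salt indicates de-esterification in the seedling, which is indirect support for activation there.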